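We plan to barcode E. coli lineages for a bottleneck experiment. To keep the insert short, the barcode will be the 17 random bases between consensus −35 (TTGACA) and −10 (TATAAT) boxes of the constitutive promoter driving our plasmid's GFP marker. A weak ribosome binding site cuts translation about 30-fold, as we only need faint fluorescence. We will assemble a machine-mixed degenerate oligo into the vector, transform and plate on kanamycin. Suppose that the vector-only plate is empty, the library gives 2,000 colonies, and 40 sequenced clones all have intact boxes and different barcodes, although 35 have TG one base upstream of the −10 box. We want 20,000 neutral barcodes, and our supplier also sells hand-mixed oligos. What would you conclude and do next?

I would expect TG at a given position in one clone out of sixteen, so two or three of forty, and I have 35. Scaling up tenfold would give me enough colonies, but would the barcodes be neutral?

Machine mixing can favour some bases, which makes hand mixing tempting. Yet I would need over 90% T at one position and over 90% G at the next, from the same nominal mixture. Ordinary mixing bias cannot do that. The barcodes all differ, ruling out one expanded clone, and the empty control plate argues against vector background.

I know that TG in this position forms the extended −10 element, which strengthens polymerase binding. So the spacer is probably under selection. But why would cells need a stronger GFP promoter? Readthrough might help kanamycin resistance, although a normal resistance cassette has its own promoter.

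Perhaps I am wrong to assume that TG increases output. Both boxes are already consensus and ideally spaced. An extra contact could hold polymerase so tightly that it struggles to escape, reducing productive transcription. Most spacers without TG would then drive transcription hard enough to burden the cell or disrupt plasmid replication. The weak ribosome binding site makes GFP protein toxicity less likely, but does nothing to limit transcription initiation. My colonies would be the survivors with throttled promoters.

If so, about 1,750 TG colonies imply roughly 28,000 initial transformants, most of which never grew. I favour this account, though the direction of the effect is unmeasured. I am much surer that these barcodes affect recovery, and that makes them a poor bet for neutrality whichever way TG acts.

I will skip the hand-mixed order and rebuild with the barcode in an untranscribed site, driving GFP from one fixed, moderate promoter. Before the bottleneck experiment, I will sequence the new pool before and after a comparable period of growth without a bottleneck, to confirm that at least 20,000 barcodes are present and hold their frequencies.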